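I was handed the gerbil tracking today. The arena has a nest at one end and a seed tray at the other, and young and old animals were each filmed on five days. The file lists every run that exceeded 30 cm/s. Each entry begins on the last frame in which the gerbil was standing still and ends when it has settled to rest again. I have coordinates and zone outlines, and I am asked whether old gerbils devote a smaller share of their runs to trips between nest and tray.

My first concern is whether these entries contain the places where the runs began and ended. When a bout consists only of frames above a speed threshold, it loses the acceleration and the braking. A trip from tray to nest can then be labeled nest-only, or touch neither zone. With such data I would add about a second of track on each side and classify again before saying anything about routes.

Here, though, each entry goes from rest to rest. The 30 cm/s criterion decides which movements are listed, but it does not trim them. Origin and destination are already included, and padding could only bring in behavior from outside the run. I will label the entries as they stand.

My plan is as follows.

1. I will do the usual tracking checks, looking for missing frames and sudden coordinate jumps, and confirming that the zone outlines sit correctly on the video.
2. I will give each run one label according to the zones it touches: nest, tray, both or neither. A nest-only run may also cover open floor.
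3. I will tabulate the labels by gerbil and day, keeping the totals so that a smaller share is not confused with fewer trips.
4. I will fit a multilevel multinomial model, log[P(category)/P(neither)] = age × day + animal-specific intercept and day slope, because runs by one gerbil are not independent.
5. I will compare the predicted probability of "both" between ages, with its uncertainty interval. Raw coefficients could mislead if "neither" is rare at one age.

The question concerns trips in either direction, so "both" answers it. If I am later asked about homeward runs, I will use the order of zone visits. My report will state how the run boundaries were defined and give this one analysis.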